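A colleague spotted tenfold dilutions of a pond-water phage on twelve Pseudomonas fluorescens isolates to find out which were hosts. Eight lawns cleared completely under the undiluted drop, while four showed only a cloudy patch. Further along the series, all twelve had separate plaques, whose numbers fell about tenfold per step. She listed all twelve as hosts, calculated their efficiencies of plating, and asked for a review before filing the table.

Her table can be filed as it stands. A cloudy patch leaves host status open when dilution yields no individual plaques, because the phage might be either damaging cells unproductively or multiplying without forming plaques. Such a pair needs its titre change measured in broth before it is classified. Here, the four cloudy isolates all gave countable plaques, which already demonstrate replication, so broth testing is unnecessary. She was right to count twelve hosts and to divide the titre on each by the titre on the propagation strain.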